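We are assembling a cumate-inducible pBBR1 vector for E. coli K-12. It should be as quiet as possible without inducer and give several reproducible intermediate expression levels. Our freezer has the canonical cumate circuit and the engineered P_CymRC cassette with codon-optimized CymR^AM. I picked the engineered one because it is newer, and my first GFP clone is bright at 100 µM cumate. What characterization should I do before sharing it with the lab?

Make one more construct before you settle on a vector. CymR^AM carries S110G and A171V, which increase basal expression on pBBR1 and make the circuit respond at lower doses, leaving less room to titrate. Both lie outside the DNA-binding domain, yet they weaken the off state. A bright induced culture reveals neither drawback.

1. In the engineered cassette, change residue 110 back to serine and residue 171 back to alanine. Retain P_CymRC and the codon optimization. A171V contributes most, but either substitution causes leak, so revert both. The result is called CymR^GV, although its residues are wild type.

2. Put this hybrid and both parents on an identical backbone in your strain. The hybrid should leak least. That expectation has a narrow basis and may shift with copy number or repressor abundance. If your order differs, swap the residues in both directions to distinguish protein effects from codon and promoter effects. Any advantage over the canonical circuit could involve several cassette features.

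3. Run a solvent-only control and a series from a few micromolar to about 200 µM cumate, extending it if there is no plateau. Calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600). Report basal output, maximum output and the width of the graded range individually.

4. Examine uninduced cells by western blot. Next, substitute an enzyme such as LacZ for GFP in a strain lacking it, and compare uninduced product with an enzyme-free control. Product can accumulate even when no band is visible. If the remaining activity would matter to your users, try single-copy integration and repeat the assay.

5. For anyone studying physiology, supply an empty circuit and a circuit-free backbone, to be compared with and without cumate. CymR alone can shift the proteome in Burkholderia, so check whether uninduced cells are a neutral reference in your strain.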